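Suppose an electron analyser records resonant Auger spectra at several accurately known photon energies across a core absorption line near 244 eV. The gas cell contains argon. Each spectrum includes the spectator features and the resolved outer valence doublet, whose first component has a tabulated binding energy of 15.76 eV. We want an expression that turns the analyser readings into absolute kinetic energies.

The usual approach is to calibrate on the sharp, well-known first valence line, and its flaw appears in molecules. There, nuclear motion in the core-excited state can redistribute vibrational intensity and hide the origin, so the band with the steadiest envelope is safer. Argon, however, is an atom. It has no vibrations, and the usual approach holds.

To derive the correction, start from energy conservation. Direct ionisation and participator decay reach the same one-hole state, of binding energy BE. Neglecting the tiny recoil, either route gives

KE_true = hν − BE.

An analyser with an additive offset reports KE_obs, where

KE_true = KE_obs + Δ.

Eliminating KE_true gives

Δ = (hν − BE) − KE_obs.

The resonance may alter the relative heights of the two components, but their binding energies are fixed and they are resolved. Fit the component at higher kinetic energy, set BE to 15.76 eV, and add the resulting Δ to the whole axis. Repeat for each spectrum, taking the uncertainty from the photon energy, the fitted position and the reference value.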